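In resin sections of oat grain about 26 days after panicle emergence, three to four cell layers beneath the aleurone (the outermost endosperm layer) stay nearly blank with the xylan antibody LM11 after arabinofuranosidase treatment, yet label strongly after NaOH. LM11 binds the backbone of xylan, a cell wall polysaccharide, and the enzyme is used to expose that backbone by removing arabinose side groups. Relying on the enzyme alone therefore makes masked xylan look absent.

NaOH probably works by removing acetyl groups, although it could instead loosen xylan's association with other wall polysaccharides. Either way, use NaOH to map xylan in this tissue. It fills the blank band and raises signal throughout the endosperm, including the lobes, which the enzyme reveals only lightly. Whether it exposes all the xylan or extracts some isn't established, so do not read brightness as content.

Check for masking on adjacent sections:

1. Apply 2 M urea for 30 minutes and wash thoroughly in phosphate-buffered saline (PBS). Urea increases LM11 binding but does not fill the blank band by itself.
2. At room temperature, treat one section with 0.05 M NaOH for 90 minutes, another with arabinofuranosidase at 1 mg/mL in PBS for one hour, and a third with PBS alone.
3. Wash until neutral, then block with 1% bovine serum albumin in PBS for 30 minutes.
4. Incubate with LM11 in blocking buffer for at least one hour at room temperature, then overnight at 4 °C.
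5. Wash, apply a labeled secondary antibody, and compare regions at identical imaging settings.

To confirm specificity, digest an extra NaOH-treated, washed section with xylanase at 1 mg/mL for one hour before blocking. This should abolish the signal.

Whether NaOH reveals additional xylan at other stages, in other cereals or with other backbone antibodies isn't established. Run the comparison before interpreting blank regions there, including those in younger oat endosperm.

In urea-treated sections, you need neither enzyme nor alkali simply to detect xylan in oat aleurone at 26 days. Omit alkali when the antibody's target depends on esters, as methylesterified pectin does, because alkali destroys them.

If NaOH fills a blank region and xylanase abolishes that signal, report masked xylan and keep the alkali step. If the signal survives xylanase, resolve its specificity first. If the arabinofuranosidase and NaOH maps match, you can skip NaOH for that tissue and stage. If a region stays blank under every treatment, report xylan as not detected, and analyze it chemically before calling it absent.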